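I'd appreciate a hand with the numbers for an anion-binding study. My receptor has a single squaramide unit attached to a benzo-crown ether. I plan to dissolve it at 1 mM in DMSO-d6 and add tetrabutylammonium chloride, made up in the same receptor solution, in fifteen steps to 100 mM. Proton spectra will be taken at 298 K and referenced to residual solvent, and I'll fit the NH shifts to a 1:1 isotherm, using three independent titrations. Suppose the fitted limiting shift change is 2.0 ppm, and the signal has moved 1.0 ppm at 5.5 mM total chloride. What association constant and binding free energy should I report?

Under fast exchange, the observed shift change divided by the limiting change gives the fraction of receptor bound. Here that is 1.0/2.0, or one half. The complex and free receptor are therefore each 0.5 mM, and free chloride is 5.5 − 0.5 = 5.0 mM. At half saturation, the association constant is the reciprocal of the free chloride concentration, giving 200 M⁻¹. Using total chloride would give about 182 M⁻¹, so the regression should use the full 1:1 mass-balance equation. At 100 mM chloride, the receptor is about 95% bound, which constrains the limiting shift well.

Squaramides can hydrogen-bond to one another, and self-association could compete with chloride binding. To tie up even a tenth of the receptor at 1 mM would require a dimerisation constant of roughly 60 M⁻¹. That is unlikely for a single squaramide in DMSO, where a strong hydrogen-bond acceptor is present at about 14 M. Making the titrant in receptor solution also keeps total receptor constant, removing shifts caused simply by dilution. No correction is warranted.

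Ionic strength rises during the titration, and some tetrabutylammonium chloride may form ion pairs at the upper end. These effects should be small near the 5 mM midpoint in this polar solvent. Binding chloride to a neutral host also conserves charge, so the activity coefficients largely cancel. Tetrabutylammonium does not bind the crown appreciably, leaving the 1:1 model appropriate.

The values to report are Ka ≈ 200 M⁻¹ (log Ka = 2.30) and ΔG° = −RT ln Ka ≈ −13.1 kJ/mol, or −3.1 kcal/mol, on a 1 M standard state. They apply to chloride added as its tetrabutylammonium salt in DMSO-d6 at 298 K, with uncertainty taken from the three titrations.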